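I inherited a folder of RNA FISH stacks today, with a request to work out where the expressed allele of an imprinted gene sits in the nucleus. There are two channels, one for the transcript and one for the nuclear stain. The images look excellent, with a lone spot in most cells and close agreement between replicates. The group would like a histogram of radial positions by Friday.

Before plotting, I need to ask what connects that spot to the gene. Neither channel shows the locus. A clump of released RNA could look just as clean and recur in every replicate. Friday's histogram will have to say "RNA focus position", with a note that allele position is undetermined.

To go further, I need RNA and DNA labelled in the same cells. I'll request tyramide detection of the RNA, followed by denaturation and a locus probe in a second colour. I also want an RNase slide and a control transcript that stays at its gene.

In nuclei showing both alleles, I'll compute √(Δx² + Δy² + Δz²) from spot centre to nearest allele centre. Then I'll plot those distances and count the fraction within about 1 µm, provided our resolution and the control support that cutoff.

Consistent proximity would let me redo the histogram using the tagged DNA coordinates. Frequent separation would rule out this tag, since I couldn't assume the closer allele made it. Evidence on how widespread this problem is remains thin, so I won't guess the outcome.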